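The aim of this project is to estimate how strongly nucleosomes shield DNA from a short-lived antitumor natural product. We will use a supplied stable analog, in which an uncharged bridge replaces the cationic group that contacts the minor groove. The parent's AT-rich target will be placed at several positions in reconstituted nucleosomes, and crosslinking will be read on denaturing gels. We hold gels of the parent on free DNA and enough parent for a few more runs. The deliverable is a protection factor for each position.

Protection factors will be calculated only after we establish that the analog targets the same DNA as the parent. Otherwise, faint nucleosome bands could be credited to shielding when the analog hardly reacts with that site at all.

The deleted cation plausibly does two jobs. It favors the electronegative AT-rich groove, and it clashes with guanine amino groups elsewhere. Losing both effects can put GC sites ahead, even though every reactive group remains. Support for such reversal is narrow, and assay conditions may contribute, so we will test it directly.

1. We will prepare matched free duplexes with one candidate site each, because overlapping sites inflate yield. Central, reacting and flanking positions will receive single and double GC substitutions, since a single change may be tolerated.
2. Both compounds will be run on every duplex, at the same pH where possible. This is the decisive comparison, and it must include sites the parent rejects.
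3. We will calculate F = crosslinked intensity / (crosslinked + uncrosslinked intensity). Each compound's exposure will be set below saturation on its own best duplex. Duplexes will be ranked within compounds, because effective doses differ.
4. We will locate the reacting bases by heat depurination, piperidine cleavage and sequencing gels. Samples without crosslinks will be included, as they may carry adducts on one strand.
5. We will compare the intact crosslinked duplex's added mass with the expected value, recognizing that isomers are indistinguishable this way.

If rankings and reacting bases match, protection will be estimated as F on free DNA divided by F on the same DNA in nucleosomes, at equal exposure and low conversion.

If they differ, we will measure protection with the parent itself. Raising the analog's dose until the AT-rich site reacts would not restore its specificity, and could fill the band with crosslinks from elsewhere in the fragment.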